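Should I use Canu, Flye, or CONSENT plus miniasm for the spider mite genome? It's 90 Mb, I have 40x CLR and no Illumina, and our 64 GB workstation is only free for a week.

I'd use Flye. A 90 Mb genome at 40x should fit comfortably in 64 GB and finish within hours to a day, leaving time for polishing and a second attempt. Give it the uncorrected reads with --pacbio-raw, --genome-size 90m and all your cores. Check read N50 first, and avoid aggressive length filtering, because you have little coverage to spare.

Without Illumina, polishing matters as much as the assembler, since leftover indels disrupt gene models. Find the original subreads BAM now, because Arrow needs information that FASTA and FASTQ lack. Align with pbmm2 and run one or two rounds of Arrow through gcpp, checking that your version supports the sequencing chemistry. If you only have FASTA, use Flye's own polishing with --iterations 2 and expect some remaining frameshifts.

Then check total length, arthropod BUSCO scores and read depth. If the DNA came from pooled mites, extra haplotypes may push the assembly well above 90 Mb. Use purge_dups if you see duplicated BUSCOs and low-depth copies, and confirm that completeness holds afterwards. Screen for host plant and bacteria such as Wolbachia with BlobToolKit too, since these inflate the assembly and reduce your real coverage.

Canu is the best alternative if Flye gives a fragmented result or you need haplotypes kept apart. It should fit in memory, but may take several days and plenty of scratch disk. Start it by day two with genomeSize=90m and -pacbio, adding corOutCoverage=999 to retain as much data as possible, and expect to purge afterwards. Give it raw reads too, since replacing its own correction with CONSENT can leave the assembly fragmented and incomplete.

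I'd leave CONSENT plus miniasm until last. The correction step eats into miniasm's speed advantage, and the result still needs consensus polishing, so it is mainly useful as a third opinion. Correcting first sometimes fragments miniasm assemblies, so compare it with miniasm on raw reads followed by polishing.

If you end up with two assemblies, choose on completeness, sensible size and even coverage before N50. Keep the last two days free for polishing and those checks.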